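When recognition depends on a trait that only part of a group possesses, the remainder goes unreported.

Microbiologists screen DNA from deep rock against catalogues of known contaminants. These chiefly cover bacteria, so stray methane-producing archaea can slip through, making the filtered sample seem cleaner than it is and its inhabitants more varied.

Cell biologists detect a sugar modification, 3-O-sulfation, with antithrombin, which binds only some structures bearing it. A knockout can erase binding and leave most of the modification. One screen is computational and the other molecular, but both have incomplete coverage.

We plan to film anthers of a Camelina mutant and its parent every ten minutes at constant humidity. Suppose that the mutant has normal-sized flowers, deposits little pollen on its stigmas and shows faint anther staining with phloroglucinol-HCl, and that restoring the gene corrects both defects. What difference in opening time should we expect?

Predicting a delay assumes that one test covers every form of a material. Wherever it doesn't, the total reads low.

| Screen | Coverage | Tempting conclusion |
|---|---|---|
| Catalogue | Listed bacteria | No contaminants remain |
| Antithrombin | Certain motifs | No 3-O-sulfate remains |
| Phloroglucinol | Chiefly coniferaldehyde | No lignin remains to help opening |

There may be no delay at all. In the related Arabidopsis, staining can nearly disappear, probably through a compositional change, while lignin autofluorescence and opening stay normal. Pollen abortion then accounts for poor release. That is a particular finding, thinly documented, which needs checking in Camelina.

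Neither faint colour nor joint rescue makes impaired dehiscence the likely result. Film at least three plants per genotype, confirm septum and stomium opening in sections, and examine contents by Alexander staining of whole anthers. Late or absent opening with retained pollen would establish a dehiscence defect. Punctual opening with green, shrunken grains would indicate abortion, and the pale walls should then be reported separately.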